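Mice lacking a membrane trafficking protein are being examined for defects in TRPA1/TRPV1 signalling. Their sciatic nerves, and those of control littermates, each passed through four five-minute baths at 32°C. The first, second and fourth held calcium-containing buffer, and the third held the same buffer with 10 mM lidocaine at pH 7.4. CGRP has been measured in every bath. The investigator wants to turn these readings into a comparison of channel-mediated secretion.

Write the CGRP in the stimulation bath as S = B + C + N, where B is basal release, C is release driven through the channels, and N is release that lidocaine evokes independently of them.

The second bath lasts equally long and estimates B. The evoked response is therefore E = bath 3 − bath 2 = C + N, which measures channel function only when N is negligible.

That condition fails at 30 mM lidocaine. There, N becomes substantial, drawing partly on internal calcium stores, and total wild-type release falls. Normal and channel-deficient nerves then give similar values.

These nerves received 10 mM, at which removing both channels abolishes the response and removing either cuts it by over 90%. Thus N is approximately zero, E approximates C, and ordinary baseline subtraction is correct.

Calculate E for each nerve and compare the groups with a Mann–Whitney test. Lower values indicate weaker channel-mediated secretion, while similarly strong responses argue against a major defect. Because the channels' contributions are not additive, near-complete loss cannot show whether one or both are impaired.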